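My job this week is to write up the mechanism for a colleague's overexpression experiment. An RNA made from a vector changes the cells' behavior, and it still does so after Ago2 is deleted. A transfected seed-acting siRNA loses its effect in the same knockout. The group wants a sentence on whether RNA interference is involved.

I notice that the control and the transcript reached the cells differently. That matters because deleting Ago2 can stop a transfected siRNA yet leave expressed shRNAs working. Not every lab sees this, so I'll check ours. I need two seed-acting shRNAs plus scrambled, with comparable vectors, selection and timing, verified expression, and comparisons within each genotype. Only if the knockout stops those hairpins while the transcript keeps working will I argue against interference. Otherwise my sentence is, "Ago2 is not required in these cells, and RNA interference remains possible."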